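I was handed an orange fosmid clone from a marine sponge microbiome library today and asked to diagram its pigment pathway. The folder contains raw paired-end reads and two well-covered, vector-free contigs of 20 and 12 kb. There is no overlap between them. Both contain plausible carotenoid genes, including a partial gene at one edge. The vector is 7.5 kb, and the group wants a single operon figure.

My diagram would assert that these pieces were adjacent in one genome, and I don't know that. They could be separate inserts alternating with two vector copies, which the assembler would have collapsed before anyone trimmed them away.

Does size help? I get 39.5 kb with one backbone and 47 kb with two. Lambda would package either.

I can count vector-adjoining contig ends in the raw reads, expecting two for one insert and four for two. That is only geometric reasoning, though, and a mixed culture also gives four.

What I really need is a restreaked colony and a long-read circle with vector left in, supported by reads extending across each full backbone into unique flanks. I'll check it against a digest that predicts different bands for the two maps.

If there are two inserts, I'll assign taxonomy separately and subclone to learn what makes the color. That partial gene may simply have been severed during cloning. Today I can draw two panels, each with its own gene order, labeled "linkage unknown."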